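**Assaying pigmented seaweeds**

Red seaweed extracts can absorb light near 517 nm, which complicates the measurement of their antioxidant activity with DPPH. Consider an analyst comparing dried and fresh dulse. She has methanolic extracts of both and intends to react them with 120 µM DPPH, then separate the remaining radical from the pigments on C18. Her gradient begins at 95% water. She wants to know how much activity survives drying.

Highly aqueous gradients reduce DPPH during separation and can abolish its peak even at 1 mM, so 120 µM is probably far too little. First inject the radical alone at 0.5 to 3 mM under the intended conditions. Plot its area at 517 nm, divided by the reduced form's area at 330 nm, against concentration. Assay the extracts above the point where this ratio levels off, having excluded detector saturation. Try 2.5 mM initially, but confirm it, as this value derives from one system.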